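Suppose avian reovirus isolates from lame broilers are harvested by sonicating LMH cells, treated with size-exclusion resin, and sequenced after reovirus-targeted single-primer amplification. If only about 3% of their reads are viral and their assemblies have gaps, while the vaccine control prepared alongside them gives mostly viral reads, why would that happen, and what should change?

**Cause.** Chicken nucleic acid survives the resin and crowds out viral reads despite amplification. It is probably too large to enter the beads, although overloading is also possible. A culture-adapted control can yield far more and hide the problem, though the evidence comes from just one vaccine strain.

**Fix.** Deplete host rRNA before reverse transcription.

1. Combine 12 µL of extracted RNA, 1 µL of 10 µM DNA probes against chicken ribosomal and mitochondrial RNA, and 2 µL of hybridization buffer.
2. Heat at 95 °C for 2 minutes, cool at 0.1 °C per second to 22 °C, and hold for 5 minutes.
3. Digest 5 µL with 2 µL of RNase H in 10 µL, then with 2.5 µL of DNase I in 40 µL, each for 30 minutes at 37 °C.
4. Purify with 2.2X beads.

Keep all four steps, as the DNase or beads may contribute. In these lysates, more than half the reads usually end up viral. Pilot your depleted field isolates and size the repeat pool from their yield.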